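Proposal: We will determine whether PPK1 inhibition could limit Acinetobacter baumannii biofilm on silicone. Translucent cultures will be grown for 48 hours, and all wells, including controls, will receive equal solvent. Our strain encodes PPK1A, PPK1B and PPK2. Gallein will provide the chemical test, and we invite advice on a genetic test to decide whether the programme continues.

Review: Solvent effects on attachment would be the usual objection, but your controls cover them. My concern is that a decision about a family may come to rest on one member. Even a knockout that clearly depletes the product can leave the phenotype in the hands of a relative that contributes little to the total.

Were you to choose PPK1B for its effect on polyphosphate, you might find intact biofilm, dismiss any gallein response as nonspecific, and stop too early.

Losing PPK1B can lower polyphosphate without reducing biofilm, and losing PPK1A can do the converse. As this is unexplained and other groups' results are mixed, please establish whether it holds on silicone. Test a passage-matched mutant of each kinase, with and without gallein, recording biofilm and polyphosphate separately. Retain mutants with normal polyphosphate, and complement any biofilm defect. Make stopping conditional on negative results from every single mutant and from a combined one.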